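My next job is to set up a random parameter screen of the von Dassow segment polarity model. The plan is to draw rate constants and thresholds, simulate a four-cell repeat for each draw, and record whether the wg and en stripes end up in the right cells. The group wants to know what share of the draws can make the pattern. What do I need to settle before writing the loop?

I need starting values. My instinct is to seed the stripes and zero the rest, but in this model that misses most of the sets that can pattern. The embryo already expresses ci and ptc when en comes on, so I should supply them too.

Their steady levels depend on the parameters, which puts the calculation inside my loop. For each draw, I will fix EN and HH at zero and solve for steady ci, CI, CN, ptc and PTC. Those five values go into every cell outside the en stripe, and I must remember that this includes the wg cell. Inside the stripe they stay at zero.

Then I will set wg to 1 in one cell, set en and EN to 1 just posterior to it, and balance both WG pools for transport and decay. Anything left begins at zero.

I can expect roughly six times as many successes this way, which changes the very number the group wants. I will write the subnetwork solver first.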